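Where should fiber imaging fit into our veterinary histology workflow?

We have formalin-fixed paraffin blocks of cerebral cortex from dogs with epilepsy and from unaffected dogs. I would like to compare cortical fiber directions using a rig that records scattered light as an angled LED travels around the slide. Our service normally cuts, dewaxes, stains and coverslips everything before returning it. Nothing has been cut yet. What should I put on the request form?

Best answer: Write "5 µm sections on glass, dried below the wax's melting point, paraffin left on, no solvents, stain or mountant." Scan those, inspect the cortical maps, and only then send them back for staining.

Your technique, ComSLI, relies on refractive index contrast, which paraffin seems to enhance. Waxed sections scatter strongly and give directions in both gray and white matter. After xylene, white matter still reads well but cortex is lost in noise, and any routine stain recovers only part of it. You could mistake that for fiber loss, so scan both groups in wax.

Clean the glass and image a full turn in 10–15° steps at about 45° incidence. Fix the exposure using a waxed slide, as stained-slide settings may saturate. Divide by blurred, normalized diffuser frames at matching angles, then compute (φ₁ + φ₂)/2, modulo 180°, for peaks about 180° apart.

The cortical advantage has had little testing. Check that directions repeat between neighboring sections, and scan a spare before and after dewaxing to judge it yourself.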